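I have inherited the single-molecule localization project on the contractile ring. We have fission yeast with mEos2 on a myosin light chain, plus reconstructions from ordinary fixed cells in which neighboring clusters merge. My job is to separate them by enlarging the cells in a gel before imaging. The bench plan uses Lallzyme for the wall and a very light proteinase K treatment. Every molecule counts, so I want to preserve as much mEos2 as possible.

Each localization comes from a tag that survived while the proteins around it were cut enough to separate. With proteinase K at only 3 U/ml measured activity, Lallzyme's stray protease apparently does some of that cutting. Adding PMSF to save mEos2 could therefore leave my rings compact or warped. I will keep that protease active, withhold detergent until the wall is gone, and polymerize with 0.05% fresh glutathione against radicals. Since this explanation is inferred, I will verify fivefold growth of both cell width and nuclear diameter.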